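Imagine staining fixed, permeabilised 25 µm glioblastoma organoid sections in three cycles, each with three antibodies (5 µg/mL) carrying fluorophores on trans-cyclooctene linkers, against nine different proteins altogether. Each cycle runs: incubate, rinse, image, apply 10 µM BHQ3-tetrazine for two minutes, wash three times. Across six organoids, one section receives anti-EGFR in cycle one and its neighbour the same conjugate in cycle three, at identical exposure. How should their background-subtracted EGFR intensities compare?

Tetrazine reacts rapidly and covalently with trans-cyclooctene, placing a BHQ3 quencher right beside the fluorophore on each bound antibody. The antibody stays in the tissue, but its signal goes dark. Because quenching works over only a few nanometres, and the treatment involves no harsh stripping or bleaching, we can reuse the same channels while leaving the antigens essentially intact.

We might wonder whether two rounds of leftover antibody and quencher would dim EGFR in cycle three. For blocking to matter, the earlier antibodies would have to cover a substantial share of the EGFR epitopes. Here they recognise different proteins, so we would expect only occasional obstruction where targets sit in close contact. Their tethered quenchers have already reacted and will mostly be too far from the new fluorophores to affect them.

Free quencher could react with incoming conjugate, so we should compare the amounts. Antibody at 5 µg/mL is about 33 nM, giving roughly 100 nM of linker if each carries a few labels. If each wash removes roughly 95% of the free quencher, three washes take 10 µM down to about 1 nM, before further dilution by the next staining solution. A small molecule diffuses out of a permeabilised 25 µm section in seconds to minutes, so ordinary washes should leave too little to darken much of the fresh antibody. Any faint fluorescence surviving earlier quenching belongs to the background we subtract.

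We therefore expect the two sections to give about the same EGFR intensity. Individual pairs will differ somewhat, because neighbouring sections contain different cells and EGFR expression can be patchy. Across the six organoids, however, the ratio of cycle-three to cycle-one signal in matched regions should scatter around one, with no substantial loss from staining later.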